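A target can be abundant and still test negative if the reagent cannot get at it. This may explain why curli, a bacterial fibre, usually breaks into detectable subunits after one acid treatment of a culture but can need three in gut tissue. Success with an exposed standard cannot vouch for a sheltered sample.

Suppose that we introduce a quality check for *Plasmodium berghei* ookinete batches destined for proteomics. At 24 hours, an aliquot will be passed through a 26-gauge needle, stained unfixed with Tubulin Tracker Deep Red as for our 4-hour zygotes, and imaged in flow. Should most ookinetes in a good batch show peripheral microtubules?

This check borrows a procedure from another stage, and will read low if the new stage is harder to penetrate. Zygotes are our exposed standard, while ookinetes resemble the tissue sample. Intact ones can exclude the dye, so a good batch could look blank and be discarded. Results vary between labs, so establish what happens here, using a treatment mild enough to keep cells recognisable.

1. Reserve an untreated aliquot.
2. Give another 250 µg/mL lysophosphatidylcholine for 2 minutes, then wash.
3. Stain both with the dye at 1:2000 and anti-P25 for 45 minutes at room temperature.
4. Gate on P25 and shape, and compare the fractions with peripheral signal. Expect only some treated cells to label.
5. Before rejecting a dark batch, examine it by fixed-cell immunofluorescence.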